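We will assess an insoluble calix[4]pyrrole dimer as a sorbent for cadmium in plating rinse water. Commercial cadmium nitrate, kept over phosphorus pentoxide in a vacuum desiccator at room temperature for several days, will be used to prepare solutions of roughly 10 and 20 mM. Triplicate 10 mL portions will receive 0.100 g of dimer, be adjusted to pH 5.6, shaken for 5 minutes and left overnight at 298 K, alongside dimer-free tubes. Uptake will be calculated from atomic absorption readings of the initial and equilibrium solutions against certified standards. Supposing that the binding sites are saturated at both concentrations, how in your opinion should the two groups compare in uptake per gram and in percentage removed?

I'll start with the drying. Phosphorus pentoxide removes water of crystallisation as well as surface moisture, so cadmium nitrate tetrahydrate may end up at an uncertain hydration. Weighing fully dried salt as the tetrahydrate would make the solutions about 30% too strong. But the initial concentrations are measured against certified standards, so that error never enters the uptake.

Next I wonder whether the pH adjustment or the tubes could remove cadmium. At these concentrations the hydroxide needs a pH of roughly 8, and atmospheric carbon dioxide supplies too little carbonate at pH 5.6 to matter. The portions contain about 11 and 22 mg of cadmium, far more than tube walls could hold, and the dimer-free tubes would reveal such losses. Adding 0.1 mL of acid or base dilutes a portion by only 1%, which is easily accounted for.

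Then there is the nitrate. Calix[4]pyrroles are anion receptors, so cadmium uptake could be coupled to binding of its counterion, which also doubles between the groups. That could raise the occupancy of partly filled sites, but it cannot fill sites that are already saturated, as you suppose these are.

I therefore expect essentially the same uptake per gram in both groups, with the percentage removed at 20 mM about half that at 10 mM. The same 0.100 g of dimer takes the same amount from about 0.10 or 0.20 mmol of cadmium. As an illustration, a capacity of 0.30 mmol/g would lower both concentrations by 3 mM, removing 30% and 15% respectively. The precise ratio of the percentages should be the inverse of the ratio of your measured initial concentrations.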